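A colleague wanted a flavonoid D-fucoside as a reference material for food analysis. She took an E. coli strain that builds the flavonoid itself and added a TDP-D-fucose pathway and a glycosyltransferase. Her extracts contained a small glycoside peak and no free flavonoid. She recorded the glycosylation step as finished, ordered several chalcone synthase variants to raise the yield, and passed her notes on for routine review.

Calling glycosylation finished is premature, because the added pathway may have suppressed flavonoid production itself. She should culture the original strain alongside the new one and calculate (glycoside + free flavonoid)/(original strain's flavonoid), all in moles per litre. If this falls well short of one, she should remove the competing sugar routes, rmlC, wecDE and vioAB where present, while retaining rmlA and rmlB, before screening synthases. Macrolide titres can rise about tenfold this way despite full conversion. Flavonoids may respond differently, so she should confirm any gain in triplicate cultures.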